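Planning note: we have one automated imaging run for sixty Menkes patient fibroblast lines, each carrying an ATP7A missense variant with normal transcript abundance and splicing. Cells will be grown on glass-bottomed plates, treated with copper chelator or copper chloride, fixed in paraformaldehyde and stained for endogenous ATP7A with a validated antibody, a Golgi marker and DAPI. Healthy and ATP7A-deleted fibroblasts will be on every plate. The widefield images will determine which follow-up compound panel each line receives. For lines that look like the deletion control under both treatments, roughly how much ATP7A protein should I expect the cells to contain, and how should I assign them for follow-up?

We start with what could make a line look like the deletion. Transcript abundance and splicing are normal, so lack of message is out. A missense protein could misfold and be degraded, which would leave very little. The antibody is validated and both controls are on every plate, so general staining failure should be obvious. A substitution could destroy the epitope, but that would affect only variants in or near the region recognised.

Now we consider where the protein sits. In chelated healthy cells, ATP7A is concentrated in the trans-Golgi network, which makes a modest amount easy to see. A misfolded variant may instead be held in the endoplasmic reticulum, spread across a large, flat fibroblast. If we spread the same signal over, say, twenty times the area, it becomes roughly twenty times dimmer per pixel. In widefield images, with autofluorescence and nonspecific staining, that could look just like the deletion.

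Does the second treatment rescue us? Copper moves healthy ATP7A out of the Golgi, and chelation brings it back, but protein trapped in the reticulum would stay diffuse under both. Copper-treated healthy cells give us some idea of how dispersal weakens the signal, although vesicles and cell edges may still be easier to see than reticulum. Integrating over the whole cell helps only if the signal exceeds background variation, and a single deletion control cannot tell us how that background varies among sixty donors.

So these lines could contain anything from almost no ATP7A to a substantial fraction of normal, possibly near-normal amounts. That distinction matters, because degraded protein suggests stabilising compounds, whereas abundant retained protein suggests folding and export correctors.

Calling them protein-null from the images carries a real risk of assigning the wrong panel. We should run the imaging as planned, label these lines as having no detectable localised signal, and immunoblot just that subset alongside the deletion and a dilution series of healthy lysate, using an antibody whose epitope avoids their substitutions. We then assign their panels by measured abundance.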